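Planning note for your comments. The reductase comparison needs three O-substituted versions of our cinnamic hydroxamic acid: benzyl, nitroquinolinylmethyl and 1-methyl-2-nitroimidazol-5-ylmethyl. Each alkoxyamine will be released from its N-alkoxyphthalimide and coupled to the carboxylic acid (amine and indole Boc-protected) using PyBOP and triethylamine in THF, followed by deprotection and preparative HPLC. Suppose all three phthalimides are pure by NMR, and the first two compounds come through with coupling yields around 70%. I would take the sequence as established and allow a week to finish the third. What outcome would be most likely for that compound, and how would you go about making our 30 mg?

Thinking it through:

Two successful compounds would establish that the acid activates properly, that PyBOP coupling works and that the scaffold tolerates deprotection. Pure phthalimides would establish the quality of the precursors. Neither observation shows that the third alkoxyamine can be released and will survive long enough to couple.

Steric hindrance is unlikely to distinguish it, since all three bear a primary methylene group. Acid damage to the indole is shared with the first two compounds, and the nitroimidazole ring is too weakly basic to create much difficulty through salt formation.

Its reactivity is a more serious difference. A 2-nitroimidazole is readily reduced and can undergo nucleophilic displacement of the nitro group. This particular group is also designed to expel its methylene substituent once the ring becomes electron rich. Phthalimide cleavage ordinarily exposes it to hydrazine, which is both a strong nucleophile and a reductant, and then leaves a small, polar molecule containing that sensitive ring alongside a nucleophilic aminooxy group. Benzyl offers no test of this, and nitroquinolinylmethyl is an imperfect model. Decomposition during release or concentration would show up as a failed coupling despite excellent starting material.

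The likeliest outcome is therefore little or no third product by the unchanged sequence. Confidence is moderate, because this is an inference from structure and the precise decomposition pathway is uncertain, but a week should not be promised.

The preferable route avoids the free alkoxyamine. The Boc-protected acid should be converted to its parent hydroxamic acid, then O-alkylated with 5-chloromethyl-1-methyl-2-nitroimidazole using about one equivalent of base, before deprotection and HPLC. A small portion should first be carried through to the end, with two-dimensional NMR to check for alkylation on oxygen. For 30 mg, a reasonable allowance is two to three weeks and enough material for a theoretical yield of about 200 mg.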